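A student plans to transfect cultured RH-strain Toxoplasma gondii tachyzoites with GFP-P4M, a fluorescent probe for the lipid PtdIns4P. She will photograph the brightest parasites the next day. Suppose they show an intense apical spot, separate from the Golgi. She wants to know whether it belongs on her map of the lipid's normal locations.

**Why isn't the photograph enough?**
In RH tachyzoites, strong P4M expression often creates that spot, a cluster of small vesicles holding cargo of the secretory dense granules.

**How can she tell?**
She should stain for the cargo protein GRA3 at 24 hours and count GRA3 clusters in about 50 parasite vacuoles each from the bright, dim and untransfected groups. Background is a percent or two.

**What goes on the map?**
If clustering climbs with brightness, she omits the spot and maps dim parasites whose GRA3 looks normal. If it stays at background, she keeps her images.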